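A plant geneticist naturally assumes that the transcript cloned most often, replicate after replicate, is the dominant one. But duplicated first exons can produce transcripts that amplify unequally, and changing one primer can reverse the winner.

A parasitologist likewise trusts a clean sequence from lizard blood. Yet primers designed for Hepatozoon can favour a related parasite when both are present, concealing the mixed infection. Both errors look convincing because the preference is consistent. Keep them in mind for your schedule.

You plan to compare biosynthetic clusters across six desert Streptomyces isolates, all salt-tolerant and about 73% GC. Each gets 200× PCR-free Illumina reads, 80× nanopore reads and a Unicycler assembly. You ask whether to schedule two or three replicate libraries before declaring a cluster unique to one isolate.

Your replicates would all pass through the same filter, and a filter that rejects a sequence once tends to reject it again. The short-read graph underlying Unicycler is your equivalent of the primer, with gaps probably arising from library bias. Three libraries could agree that a shared cluster is unique.

Spend that time on a second assembly. Extreme-GC hybrids can lack whole clusters despite generous coverage, though not every lab finds this, so examine all six isolates. Run Canu on each one's long reads, polish with Pilon, and compare with its hybrid by nucleotide alignment. Reserve "unique" for clusters that the other five lack in both their long-read assemblies and their raw long reads.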